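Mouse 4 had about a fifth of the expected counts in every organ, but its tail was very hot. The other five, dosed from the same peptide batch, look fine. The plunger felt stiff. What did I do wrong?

The needle almost certainly missed or slipped out of the vein, so most of the dose went into the surrounding tail tissue. That explains the stiff plunger, the hot tail and the evenly low organs, and the other five mice clear your peptide. It happens to experienced people too. The thing to change is to stop as soon as you feel resistance.

To confirm it, count the whole tail against your dose standard, using the dose calibrator if it overloads the gamma counter. You should find roughly 80% of the dose. If there is much less, check the syringe and gauze for the rest.

I'd exclude mouse 4 and report why. Subtracting tail activity from the injected dose works for small leaks, but here the circulating peptide mass was much lower and some arrived slowly from the tail. Set a cutoff for future studies, such as 10% of the dose in the tail, and apply it to every animal.

For the next session:

1. Warm the tail in water at about 40 °C for a minute, since a dilated vein makes the biggest difference.
2. Use a fresh 29 or 30 gauge insulin syringe for each mouse, with about 100 µL. Avoid blunting it on a vial septum.
3. Hold the tail taut and enter a lateral vein bevel up, almost parallel to the skin, advancing 2 to 3 mm. Start about a third of the way up from the tip to leave room for another try.
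4. Brace your hand and give the first 10 µL gently. It should flow almost without pressure and briefly clear the vein.
5. If you feel resistance or see a white bleb, withdraw and try closer to the body or in the other vein.

Measure each syringe before and after injection, and count every tail. If your protocol allows, a saline practice session and one spare animal per group will keep the occasional miss from costing you a time point.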